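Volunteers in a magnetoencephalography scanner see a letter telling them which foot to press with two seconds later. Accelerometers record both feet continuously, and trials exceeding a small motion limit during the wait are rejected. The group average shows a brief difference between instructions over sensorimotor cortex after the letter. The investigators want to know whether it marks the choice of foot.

**Why is rejecting trials insufficient?**
Twitches below the limit can differ by instruction, and their commands or feedback can mimic a choice signal.

**What should be tested first?**
For each volunteer, predict the instruction from accepted trials' cue and delay acceleration, referenced before the letter. Use cross-validated linear discriminant analysis and compare with shuffled labels.

**What would support the choice interpretation?**
The brain response should also appear in volunteers whose motion is uninformative, although excluding isometric contraction requires electromyography. Where motion predicts the foot, report the response as possibly movement-related.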